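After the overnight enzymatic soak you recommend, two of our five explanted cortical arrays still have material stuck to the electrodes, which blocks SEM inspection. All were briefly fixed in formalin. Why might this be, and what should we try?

The likeliest cause is the formalin, which crosslinks proteins so that enzymes digest them poorly, especially in thick deposits. Photograph the residue, then work through these steps:

- Rinse well and repeat with fresh enzymatic detergent, such as 1% Tergazyme at 37 °C, for two or three days, with daily changes and gentle rocking.
- If fibrous material remains, try collagenase at 1 mg/mL in calcium-containing buffer overnight at 37 °C, though fixed collagen may resist.
- If it looks crystalline or glassy, use EDS to check for salts or silicone, which enzymes won't remove.

Dilute bleach is a last resort because it can attack metals and coatings. Run an unused array alongside to reveal cleaning damage, avoid sonication, and finish with deionised water. Next time, digest before fixing or drying.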